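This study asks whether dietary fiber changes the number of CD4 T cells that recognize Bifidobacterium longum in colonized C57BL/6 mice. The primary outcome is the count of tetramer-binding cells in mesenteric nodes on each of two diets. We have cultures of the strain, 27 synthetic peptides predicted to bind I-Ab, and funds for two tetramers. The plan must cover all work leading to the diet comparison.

The comparison depends on a valid tetramer, so epitope selection comes first. We will immunize with peptides and recall with bacteria. Immunizing with bacteria probably divides the response among so many epitopes that usable ones can go undetected.

Three groups will each receive nine peptides subcutaneously (100 µg each, with 25 µg LPS in incomplete Freund's adjuvant). Controls will receive adjuvant alone. On day 12, we will plate 500,000 CD4 cells from draining nodes and spleen with 300,000 irradiated naive splenocytes per IFN-γ ELISpot well. Separate wells will receive three-peptide subpools, titrated killed bacteria, irrelevant peptide, ConA or medium for 46 hours.

After subtraction of medium counts, both peptide and bacterial responses must exceed those of controls. Bacterial recall supplies the evidence of natural processing. Promising subpools will be resolved by immunizing new mice.

Two passing peptides will become tetramers, since either may fail. We will compare diets only with a reagent that, after magnetic enrichment, detects more CD44-high CD4 cells in colonized than sham-treated mice, with minimal CD8 staining. Otherwise, equally low counts could be misread as no effect of fiber.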